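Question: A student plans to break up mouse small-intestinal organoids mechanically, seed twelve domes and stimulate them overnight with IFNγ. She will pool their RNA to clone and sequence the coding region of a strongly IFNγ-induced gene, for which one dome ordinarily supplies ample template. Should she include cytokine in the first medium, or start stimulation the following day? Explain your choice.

Model answer: The first schedule stimulates newly damaged cells. Handling can change what cells tolerate, so their survival may misrepresent that of undisturbed tissue. In these organoids, even 0.25 ng/mL IFNγ reduces establishment when added at once, though not after 90 minutes. A growth assay therefore needs cytokine-free recovery, with exposure then held to about four days to limit stem cell loss.

To mislead, however, the effect must touch the quantity being sought. This student wants a coding sequence. Some fragments may well die, but that will not rewrite the sequence in the remainder, and she has a large surplus of material. She draws no conclusion from survival or expression level.

She should include IFNγ in the first medium, harvest the next morning and save a day.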